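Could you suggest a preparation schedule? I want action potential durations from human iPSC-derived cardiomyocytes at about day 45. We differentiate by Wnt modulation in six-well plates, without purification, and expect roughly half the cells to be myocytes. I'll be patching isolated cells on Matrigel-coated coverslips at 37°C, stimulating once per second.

Your cells face weeks of housing before the test, and housing can leave a lasting mark. Mice kept alone, for example, can learn fear less well after watching others receive shocks than mice kept in groups, though the reason is unknown.

With your type of culture, waiting beyond about day 20 to dissociate impairs the rebuilding of a connected sheet. Conduction studies therefore replate on days 12–18, at least 10 days before mapping. That defect concerns waves passing between cells, however, and you are recording from cells that have no neighbours. Single-cell assays don't need the restriction.

Use the ordinary schedule. Mature the cultures in their wells, dissociate gently about a week before recording, seed sparsely on your coverslips, and patch on day 45.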